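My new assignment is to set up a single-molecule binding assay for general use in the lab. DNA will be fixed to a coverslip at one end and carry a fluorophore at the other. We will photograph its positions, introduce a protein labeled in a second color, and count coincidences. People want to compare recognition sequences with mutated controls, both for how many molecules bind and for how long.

I notice that every position I score will contain a fluorophore as well as DNA. If it attracts the protein's label, I will count false binding that no measurement of bare coverslip can reveal. Moving the fluorophore farther along leaves it reachable, and bleaching it leaves material behind. It should be gone before the protein arrives.

Our standard labeled primer will therefore carry a restriction site about six bases from its 5′ end. That site must be unique, and cutting must spare the binding region and flanks. Users will map DNA and fiducials with little light, digest in place in darkness, and wash thoroughly. They will then reimage, correct drift, drop any spots still visible, and record protein at the original coordinates. I will establish digestion time against an enzyme-free chamber and check retention by staining a spare.

I know of this attraction only as a qualitative observation for Atto633 with Atto565-Tris-NTA. For each label pair, we will expose cut and uncut control DNA to labeled protein and free label, keeping the digestion wherever it changes the answer.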